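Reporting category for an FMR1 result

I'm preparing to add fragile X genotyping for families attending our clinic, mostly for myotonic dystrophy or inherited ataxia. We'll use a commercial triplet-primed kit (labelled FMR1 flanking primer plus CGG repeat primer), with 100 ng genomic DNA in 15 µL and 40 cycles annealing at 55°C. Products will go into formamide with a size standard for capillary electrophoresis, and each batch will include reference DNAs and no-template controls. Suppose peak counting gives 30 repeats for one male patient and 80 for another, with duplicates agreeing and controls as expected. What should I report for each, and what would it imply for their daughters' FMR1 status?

Let's start with what separates our patients from the reference DNAs, apart from FMR1 length. Many will carry an expansion elsewhere, such as the CTG tract in DMPK or a CAG tract in an ataxia gene. Could that add peaks? To be seen, a product needs the fluorescent primer, which is specific to FMR1, and the CGG primer matches CTG and CAG tracts poorly, even at 55°C. Faking 80 repeats would take a regular, labelled ladder extending 50 rungs beyond a normal allele, and those loci have no plausible way to supply it.

Next, we compare GC-rich products with a size standard of ordinary composition, so their mobility errors won't cancel. That can shift a length-based estimate by a few repeats, but we are counting rungs, which largely sidesteps it. We do need to include the repeats covered by the primer and count across any dips caused by AGG interruptions, which can differ between patients and references. Even so, a slip of a few repeats changes nothing here: 30 is 15 below the intermediate range, which starts at 45, and 80 is well inside the premutation range of 55 to 200.

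So we report 30 repeats as normal and 80 as a premutation, with the assay's validated sizing uncertainty. Each man passes his X to every daughter. The first man's daughters will inherit a normal paternal allele, although their maternal allele remains untested. All the second man's daughters will inherit a premutation, perhaps slightly changed in size, since paternal transmission almost never produces a full mutation. They will be at risk of primary ovarian insufficiency, later tremor/ataxia syndrome (FXTAS), and having children with a full mutation, so we offer counselling and testing. He is at risk of FXTAS himself, which is particularly relevant if he presented with ataxia.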